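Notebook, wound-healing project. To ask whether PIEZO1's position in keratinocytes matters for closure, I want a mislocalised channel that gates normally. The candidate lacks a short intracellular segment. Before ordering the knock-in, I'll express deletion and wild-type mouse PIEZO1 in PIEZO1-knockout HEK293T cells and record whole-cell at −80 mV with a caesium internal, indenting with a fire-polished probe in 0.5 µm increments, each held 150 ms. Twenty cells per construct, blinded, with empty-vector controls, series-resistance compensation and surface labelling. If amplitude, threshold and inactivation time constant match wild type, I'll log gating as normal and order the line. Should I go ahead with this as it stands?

The knock-in will only tell me about position if the channel responds normally to the forces a migrating keratinocyte gives it, so I should ask what could be wrong while all three measurements match. Expression is one possibility, since extra channels could conceal a weaker response from each. Surface labelling should expose any large difference, though, and the knockout background and empty vector take care of endogenous current.

The recording itself also looks adequate. At −80 mV, PIEZO1 inactivates over a few tens of milliseconds at most in these cells, so 150 ms is long enough to fit the decay. Compensation limits voltage error, and twenty blinded cells should reveal a substantial change. Keratinocytes may tune the kinetics differently, but that alone doesn't justify moving the whole comparison into a harder preparation.

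What I can't dismiss is that I am using only one kind of stimulus. A probe deforms the membrane, cortex and attachments together, recruiting an unknown fraction of the channels at a tension I never measure. Responses to indentation and to membrane stretch need not change in parallel. An intracellular segment that positions the channel could well do so through cytoskeletal or lipid contacts, which might also set its tension sensitivity. The deletion could therefore look normal under the probe yet open differently under stretch. At a wound edge, the relevant force probably comes from local tension generated by the cell's own traction, so altered closure could reflect a gating defect that I would wrongly attribute to location.

I'll keep the indentation experiment, but hold the order until I have also run cell-attached pressure clamp on the same constructs, using matched pipettes and suction steps to saturation to compare half-activation pressure, slope and kinetics. A hidden difference is only a risk, and the mutant may well pass, but I'm fairly confident it merits a few weeks against the cost of a line. If both assays match wild type, I'll order it.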